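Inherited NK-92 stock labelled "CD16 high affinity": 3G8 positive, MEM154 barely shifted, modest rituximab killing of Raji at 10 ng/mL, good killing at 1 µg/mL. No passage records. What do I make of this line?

My best bet is 158V, as labelled, but these results can't establish the allele. MEM154 prefers 158V, yet it can barely stain NK-92 transfectants that carry V and are clearly 3G8 positive, probably because they have far less receptor than blood NK cells. The rituximab response fits either allele, since killing at a subsaturating 10 ng/mL also depends on the target, and 1 µg/mL can mask allele differences.

The possibilities, in order, are:

1. It is V at ordinary transfectant levels, or with declining expression. If you need more, restore selection if you can identify the marker, or sort the brightest 10 to 20% with 3G8 and expand.
2. It is mislabelled F. If sequencing shows this, obtain or make a verified V line.
3. The MEM154 stain is poor. Titrate it on known V-positive NK cells and use PE or a bright secondary. Stain it separately from 3G8, since they can compete, and omit human serum and Fc block.

V/V and F/F donor NK cells check the reagent, and no shift on the V/V donor points to the stain, but they can't show that it would detect V on your line. That takes sequence-verified V and F NK-92 transfectants, cultured alike and with similar 3G8 signal. Trust MEM154, or its ratio to 3G8, only if those separate reproducibly.

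Sequencing is the way to settle it. Amplify the CD16A coding region from cDNA, with parental and no-RT controls, or from genomic DNA using primers that distinguish the intronless transgene, and send it for Sanger sequencing. Routine genotyping can mislead because NK-92 has its own FCGR3A genes. Residue 158 is numbered 176 in the precursor. Read the whole insert, since residue 48 also varies and some constructs carry the cleavage-resistant S197P change. Until then, record the line as "CD16A-positive by 3G8; residue 158 undetermined."

Meanwhile, freeze a few vials, test for mycoplasma and send an STR profile. If it proves to be V and gives reproducible killing across a full rituximab titration, with a no-antibody control, bank it and use it, even if MEM154 stays weak. If identity or expression remains doubtful, replace it with documented stock.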